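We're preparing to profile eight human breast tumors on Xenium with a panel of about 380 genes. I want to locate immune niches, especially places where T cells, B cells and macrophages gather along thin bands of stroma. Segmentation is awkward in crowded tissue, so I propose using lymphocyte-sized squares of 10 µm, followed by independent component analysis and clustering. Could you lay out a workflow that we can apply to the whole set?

Settle the square size on one section before processing all eight. In mouse brain imaged for a few hundred genes, 10 µm squares can spend many components on individual genes, while 40 µm squares give far fewer of these and still recover scattered cell types. If your tumors behaved that way, niches would be hard to name. That is a reason to test, as the answer can differ between systems: whole-transcriptome Slide-seqV2 data from mouse hippocampus are interpretable at 10 µm, and lung tumors with about a thousand genes yield immune and stromal signatures at 24 µm.

1. Choose a section containing tumor, stroma and infiltrate. Write down the panel markers you expect together, such as CD3D, CD3E and TRAC for T cells, or MS4A1, CD79A and CD19 for B cells.

2. Build count matrices at 10, 20 and 40 µm. Hold all later settings constant so that you are comparing only width.

3. Discard squares with fewer than five transcripts, and apply sctransform to the full panel.

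4. Compute 100 components with FastICA. Set each sign so that the weight of greatest magnitude is positive, and retain components with kurtosis over 3.

5. Convert each component's loadings to z-scores. Treat genes with an absolute value of at least 3 as contributors, and tally the components having only one.

6. Label components using their genes and maps, remove those you cannot interpret, and cluster the squares on what remains.

7. Compare the widths, giving this step the most care. Does each expected immune population keep several coherent markers? Do the clusters make sense against the histology? Let these answers decide, because the tally has not been shown to measure cell-type recovery.

Your thin stromal bands make detail valuable. If both markers and clusters hold at 10 µm, keep your proposed grid. If either falls apart, process all eight tumors at the smallest width that preserves both.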